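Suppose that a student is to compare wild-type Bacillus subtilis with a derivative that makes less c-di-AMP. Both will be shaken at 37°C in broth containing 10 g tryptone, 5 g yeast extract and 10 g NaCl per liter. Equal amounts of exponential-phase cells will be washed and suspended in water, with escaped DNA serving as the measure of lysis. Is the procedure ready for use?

Notice that the cells are raised in one environment and judged in another. Washing removes a medium without necessarily undoing the adjustments made to it. A cancer cell line kept for days in low serum, for example, can barely form colonies in agar even with full serum restored, for reasons unknown.

The student's broth holds about 0.17 M NaCl. If this leaves the mutant better able to withstand water, both strains will release little DNA, and c-di-AMP will wrongly seem irrelevant.

There is specific reason to suspect so. In low-c-di-AMP Lactococcus lactis, the last growth medium governs lysis: unsalted glucose-yeast extract broth exposes the weakness, while glucose-M17, heart infusion or 0.05–0.2 M added NaCl can conceal it. Bacillus may differ, so a pilot is needed.

The student should maintain the strains as usual, then dilute each 1:100 into the planned broth and into unsalted glucose-yeast extract, testing all at an OD600 of about 0.5. If the latter uncovers a difference, it becomes the assay medium, with a salted version kept as a rescue control. Should the mutant require salt, both strains get the lowest concentration that permits its growth.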